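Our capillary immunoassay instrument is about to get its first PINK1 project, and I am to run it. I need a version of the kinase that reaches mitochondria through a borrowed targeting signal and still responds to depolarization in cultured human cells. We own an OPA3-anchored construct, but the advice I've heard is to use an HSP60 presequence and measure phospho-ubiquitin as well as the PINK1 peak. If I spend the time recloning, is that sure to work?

I have good reason to expect it to work, provided I get the junction right and depolarize. Presequence-driven activation holds in more than one human cell line, and the HSP60 fusion gives roughly wild-type phosphorylation. That assurance doesn't extend to every targeting signal, since PINK1's own residues 1–34 deliver the same fragment without supporting activation.

Our existing plasmid is the riskier choice. In Flp-In T-REx HEK293 cells, OPA3-anchored PINK1 accumulates but gives no detectable ubiquitin or Parkin phosphorylation, even after depolarization. Activation requires engagement with the TOM import complex. The anchor may bypass TOM, or it may distort PINK1's N-terminal helix or misorient the kinase. The presequence works under either explanation. A tall PINK1 peak would tell me no more about activity than a dark band would.

So these are my steps.

1. I'll join HSP60 residues 1–27 to PINK1 residues 111–581. I mustn't trim past Ile111, because fusions starting later express normally and fail to activate.
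2. I'll express it in PINK1-knockout cells, alongside wild type, kinase-inactive D384A and our OPA3 construct. Labs get different results with that anchor, and some see Parkin recruitment, so it needs checking in our cells.
3. I'll give each culture either vehicle or 10 µM CCCP for 3 hours.
4. I'll isolate mitochondria in cold buffer with phosphatase and protease inhibitors and 200 mM chloroacetamide.
5. I'll measure PINK1, its Ser228 autophosphorylation and phospho-Ser65 ubiquitin separately. The last decides the matter, because even autophosphorylated PINK1 can fail to phosphorylate ubiquitin.

Should the anchored protein signal, I'll titrate it to the level of depolarized wild type and accept it as active if the signal persists. What I expect, though, is CCCP-dependent phospho-ubiquitin from wild type and the HSP60 fusion, and none from D384A or the anchored protein. On that result, I'll run the project with HSP60–PINK1 and report the phospho-ubiquitin signal as activity.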